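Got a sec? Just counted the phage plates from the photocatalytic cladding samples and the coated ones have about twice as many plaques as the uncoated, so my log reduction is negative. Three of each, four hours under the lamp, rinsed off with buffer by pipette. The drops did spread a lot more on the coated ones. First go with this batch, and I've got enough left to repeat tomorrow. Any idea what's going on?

My best bet is little or no killing, plus uneven recovery. Twofold is only 0.3 log, within ordinary assay scatter, and the more wettable coating may rinse off better. Different spreading also changes drying, while weak UV or surface residues could explain the inactivity.

Tonight, pre-expose the pieces to UVA to clear residues, and check the lamp suits the catalyst (0.25 mW/cm² UVA is typical for testing).

Tomorrow, run both surfaces in triplicate at time zero, four hours dark and four hours lit. Cover the drops with equal-sized UV-transparent film, keep them humid, and recover by shaking in 10 mL SCDLP broth. If the uncoated cladding is bare metal, run sterile plastic dishes alongside. Much lower counts on metal than plastic would suggest it removes phage itself, masking any coating effect.

A gap at time zero means recovery bias, while extra loss on lit coated pieces indicates photocatalysis. If neither appears, check the coating's activity by methylene blue bleaching.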